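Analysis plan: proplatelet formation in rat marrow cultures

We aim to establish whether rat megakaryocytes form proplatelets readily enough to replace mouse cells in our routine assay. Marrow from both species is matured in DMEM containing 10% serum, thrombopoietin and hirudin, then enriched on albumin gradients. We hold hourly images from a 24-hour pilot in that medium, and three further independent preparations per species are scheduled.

A figure taken straight from the pilot could understate what either species can do. Mouse megakaryocytes form proplatelets more often once serum is removed, apparently because they arrest in G1, the phase in which extension almost always occurs. Reports differ between laboratories, and we cannot assume that rats respond, so we will test both species.

Maturation will remain in serum for three to four days to allow polyploidization. Immediately after enrichment, each preparation will be gently washed without serum and divided between warm serum-free DMEM and complete medium, with thrombopoietin matched. Serum-free wells will omit hirudin, which starved mouse marrow cells do not require. Spare wells will test adding it back.

The primary outcome will be 100 × proplatelet-bearing megakaryocytes / all megakaryocytes at 24 hours, counting only beaded, tubulin-rich extensions. We will report paired differences by preparation alongside viability and absolute counts, since losing round cells mimics improvement. Species will be compared within each medium. Tip morphology will be assessed in serum because starvation alters it.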